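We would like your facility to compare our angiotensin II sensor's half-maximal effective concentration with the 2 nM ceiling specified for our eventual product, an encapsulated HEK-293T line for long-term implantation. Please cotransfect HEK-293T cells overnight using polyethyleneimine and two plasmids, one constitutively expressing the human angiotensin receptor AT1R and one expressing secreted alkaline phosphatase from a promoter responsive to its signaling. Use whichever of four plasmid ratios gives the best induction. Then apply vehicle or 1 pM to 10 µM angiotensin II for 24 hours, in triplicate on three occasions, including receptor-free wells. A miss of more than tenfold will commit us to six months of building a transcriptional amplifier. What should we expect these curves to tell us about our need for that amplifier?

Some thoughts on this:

Secreted phosphatase in each well will sum a day's output from cells carrying very different numbers of plasmids. The fitted midpoint describes that mixture, while the 2 nM ceiling applies to a long-lived line that will need stably maintained genes. How well does one predict the other?

First, could the signal be misleading in itself? Receptor-free wells will reveal responses independent of AT1R, and seven decades of concentration on three occasions should locate a midpoint well within tenfold. Could cells deplete the peptide by binding it? At the 20 nM decision point, an illustrative 100 µL holds about a trillion molecules, while 30,000 cells with a million receptors each could bind only about three percent. Peptidases could shift the curve somewhat, but signaling starts within minutes, and a tenfold shift would require losing roughly ninety percent of the effective exposure.

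What sets the midpoint, then? AT1R binds angiotensin II with roughly nanomolar affinity, but the transcriptional response also depends on receptor number, coupling and reporter dosage. If half-maximal output needs ninety percent occupancy, the midpoint is nine times the dissociation constant. If it needs ten percent, the midpoint is one ninth of it. The same components can thus span about eightyfold. Transient transfection blends poorly balanced, overloaded and recently stressed cells, whereas clone screening can pick out one with favourable expression and coupling. Four ratios cannot reproduce that selection, especially when the winner is chosen for induction, which need not track sensitivity.

I expect a receptor-dependent curve, with a real risk that its midpoint exceeds 20 nM even though a stable clone with the same circuit could meet the specification. I cannot be sure of the size or direction of the shift, but I am confident these curves alone cannot establish a need for the amplifier. I would run them as a functional check, then apply the tenfold rule to stable clones screened for sensitivity, which the product needs anyway, before committing the six months.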